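Reflectance indices are supposed to tell us how much water a leaf holds, using the infrared light that bounces off it. Turn a wheat leaf over, though, and it can read wetter. It is the same leaf with the same water. Differences in structure or composition between its faces are probably affecting the light.

Now take an assay that detects a protein by how much it slows the tumbling of a fluorescent probe. A cell extract can give a signal without that protein, probably because leftover DNA and RNA make it viscous. In both cases, something incidental moves the number, and we mistake it for the thing we came to measure.

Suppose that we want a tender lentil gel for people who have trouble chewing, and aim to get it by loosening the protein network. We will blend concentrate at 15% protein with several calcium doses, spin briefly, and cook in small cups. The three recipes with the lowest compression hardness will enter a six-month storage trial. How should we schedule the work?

Your whole schedule hangs on that selection, so ask what else moves hardness. Where the leaf had its faces and the extract its nucleic acids, we have air. Calcium can give the raw suspension enough solidity to hold bubbles through the spin, and cooking joins them into voids. Our softest recipes may well be our most hollow ones. We could spend six months on gels whose networks were never loosened.

We can't fix this by keeping to one side, as with a leaf, because the treatment itself brings the bias. So schedule a screening week first. For each recipe, measure the small-strain storage modulus at 1 rad/s, compress matching cores, and photograph a cut face. If only hardness drops and the holes grow, voids are probably involved. Send forward recipes in which both hardness and modulus fall without visible voids.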